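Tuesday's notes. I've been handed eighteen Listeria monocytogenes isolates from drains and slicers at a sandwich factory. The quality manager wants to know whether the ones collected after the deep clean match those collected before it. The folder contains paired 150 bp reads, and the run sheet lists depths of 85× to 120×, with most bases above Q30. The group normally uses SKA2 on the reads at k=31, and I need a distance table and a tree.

Is there any reason to depart from the usual settings? The minimum k-mer count of 5 causes trouble below about 30×, where real k-mers often fall short of it. SNPs then drop out, and isolates look more alike than they are. With reads like that, I would choose a lower count using `ska cov`.

My shallowest isolate is at 85×, though. Its k-mer coverage is at most 85 × (150−31+1)/150, which is 68. Even if quality filtering took half of that, the average would be 34, far above 5. The filter will remove errors and leave real sequence essentially intact, so I'll keep the default.

1. I'll list the sample names and read pairs, then run `ska build` at k=31 with the standard filters.
2. I'll take my routine look at `ska nk`. Each isolate should have roughly 3 million split k-mers, in line with the genome size. A large excess would make me check for contamination.
3. I'll run `ska distance` and read the SNP counts together with the missing sites for each pair, since unshared sequence can reflect differences in plasmids or prophages.
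4. I'll run `ska align`, build the tree, and label the tips by sampling location and by whether they predate the clean.
5. I'll apply the group's usual criteria for related isolates and report the software version, k, depth range and minimum count.

The ordinary limits still belong in the report. SKA2 can miss SNPs in repeats or within 15 bases of another variant at this k. A close match across the cleaning date would also fit either persistence in the factory or reintroduction from the same source, so I'll ask for the sampling records while the build runs.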